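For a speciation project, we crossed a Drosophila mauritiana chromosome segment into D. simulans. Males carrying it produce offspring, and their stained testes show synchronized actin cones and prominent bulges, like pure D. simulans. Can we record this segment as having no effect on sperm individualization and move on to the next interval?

Those offspring could all come from a subset of cysts, and synchronized cones can pass along spermatids without separating them. Evidence for such hidden failure is limited, so look directly in your species. Examine testis cross-sections from several young carriers and pure D. simulans males by transmission electron microscopy. Use mature, central cysts with dark major mitochondrial derivatives, checking your staging against the controls. Record individual membrane enclosure and leftover cytoplasm as separate outcomes. Clear the segment only if both defective fractions, calculated per male, match controls within a margin fixed in advance.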